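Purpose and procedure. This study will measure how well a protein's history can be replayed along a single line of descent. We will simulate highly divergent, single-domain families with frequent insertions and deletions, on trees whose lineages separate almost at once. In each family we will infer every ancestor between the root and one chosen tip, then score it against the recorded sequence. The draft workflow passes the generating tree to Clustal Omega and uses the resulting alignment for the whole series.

The series starts at the root, so one alignment setting will not suit all of it. In divergent, indel-rich, star-like simulations, Clustal Omega given the true tree yields worse near-root ancestors, although almost all other nodes improve. PAGAN behaves likewise, whereas PRANK benefits at every depth. The draft would therefore add avoidable error at the start of each history.

The oldest nodes will instead come from MAFFT L-INS-i, which, along with E-INS-i for multidomain proteins, recovers them best. We expect roughly a fifth of near-root positions to remain wrong, and more at intermediate depths.

Alignments will go unedited into FastML for marginal reconstruction on the generating tree, with maximum-likelihood indels and a nongap probability cut-off of 0.50. Accuracy will be reported node by node, because an average could conceal the loss near the root.

Each family will thus be aligned three times. L-INS-i will provide the primary deep ancestors, Clustal Omega without the tree will provide its own near-root entries, and Clustal Omega with the tree will cover the remaining nodes.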